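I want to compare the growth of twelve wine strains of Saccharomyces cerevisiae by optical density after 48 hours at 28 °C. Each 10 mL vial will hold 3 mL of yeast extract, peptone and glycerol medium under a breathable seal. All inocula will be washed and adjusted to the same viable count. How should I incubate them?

Unequal starting populations would be most people's concern, but your matched counts take care of that. What catches my eye is the shallow liquid in contact with air, because agitation then changes gas supply as well as mixing. That misleads when a culture is supposed to be short of oxygen. In needle-vented wine fermentations, shaking can scatter replicates and, at 3 mL, greatly raise acetic acid and acetaldehyde, probably through oxygen uptake. Labs disagree on this, so for that job you would start with a static 5 mL and check it in a pilot.

Your carbon source, however, is glycerol, which this yeast must respire. Oxygen is a requirement of the growth you are measuring, and cells settled in still medium would run short of it. Shake the vials in the ordinary way, at around 200 rpm, keep your 3 mL fill, and resuspend the cells before reading them.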